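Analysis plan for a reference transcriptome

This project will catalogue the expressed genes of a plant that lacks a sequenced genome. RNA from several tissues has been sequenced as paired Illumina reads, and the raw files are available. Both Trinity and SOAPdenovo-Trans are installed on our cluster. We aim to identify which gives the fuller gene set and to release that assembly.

Read preparation will be matched to each assembler. A single gentle cleanup would bias the comparison, because it tends to help Trinity slightly while it can halve BUSCO recovery in SOAPdenovo-Trans at k = 25.

All raw reads will first be corrected with Rcorrector. One copy will then be lightly trimmed with Skewer. A second will undergo Trimmomatic adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. This strict set is the intended input for SOAPdenovo-Trans, and losing around a quarter of its reads will be acceptable.

Because Q15 is a starting point with limited support, both programs will assemble both sets at k = 25. SOAPdenovo-Trans will additionally assemble the strict set at k = 21 and with multiple k-mers, where it may equal or overtake Trinity.

We will rank assemblies by BUSCO recovery, supported by complete open reading frame content and read mapping rate. Any assembly using multiple k-mers will also be checked for reduced contiguity and accuracy. Low scores on all three ranking measures will prompt an adapter check and stricter trimming before further sequencing.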